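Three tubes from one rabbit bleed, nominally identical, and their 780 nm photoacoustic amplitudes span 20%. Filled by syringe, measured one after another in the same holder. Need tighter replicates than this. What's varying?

My best bet is how each tube sits in the light and the acoustic focus, since a fraction of a millimeter can matter even in the same holder. Measure one tube five times untouched, then five times removing and reseating it, then remeasure all three in reverse order.

- If reseating creates the spread, it's positioning. If each tube keeps its own value, suspect wall or bore differences, or the filling. Clamping one tube permanently and flushing samples through it removes both position and tube variation.
- If amplitude follows filling order, cells probably settled in the stock or syringe. Invert gently ten times before each fill and measure after a fixed delay. A spun hematocrit from each tube will confirm it.
- If the spread shrinks near 800 nm, oxygenation differs, because deoxyhemoglobin absorbs more at 780 nm. Equilibrate the whole batch with air before splitting it.
- If the untouched tube wanders, suspect laser energy or temperature. Warm up the laser, normalize to a photodiode and let the blood reach bath temperature.

Inspect for bubbles and small clots too, and refill any tube that has them. For the next run, I'd use one fixed tube, flush with several tube volumes of mixed blood and average three separate fills. Agreement within about 5% is a reasonable target. If you must use separate tubes, maximize each signal and average several reseatings.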